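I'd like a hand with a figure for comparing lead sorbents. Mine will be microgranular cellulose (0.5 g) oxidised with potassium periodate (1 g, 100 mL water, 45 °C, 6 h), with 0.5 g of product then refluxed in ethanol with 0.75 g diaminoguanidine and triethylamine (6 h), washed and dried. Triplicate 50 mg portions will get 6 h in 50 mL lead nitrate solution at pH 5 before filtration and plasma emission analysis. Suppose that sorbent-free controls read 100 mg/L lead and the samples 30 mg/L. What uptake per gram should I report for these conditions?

Report 70 mg of lead per gram of dry sorbent, equivalent to about 0.34 mmol/g, with 70% removal.

The concentration falls by 70 mg/L in 0.050 L, so each portion removes 3.5 mg of lead. Dividing by 0.050 g gives 70 mg/g. Calculate this separately for the three portions and use their standard deviation for the error bar.

The mass balance counts any lead leaving solution as sorbed, so it is reasonable to ask whether some could have precipitated. At pH 5, roughly 0.5 mM lead from the nitrate stays dissolved, and your controls show no sign of loss to the vessels or filters. Iodate left from the oxidation could form poorly soluble lead iodate, but accounting for this much lead would take roughly 6 mg of iodate in each 50 mg portion. That much soluble residue is implausible after the subsequent reaction and washing. The uptake itself is chemically reasonable, since even a modest loading of diaminoguanidine would supply enough nitrogen donors to bind 0.34 mmol/g.

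Label the value as uptake under the test conditions, which are 100 mg/L initial lead, 1 g/L sorbent, pH 5 and 6 h of contact, and give the temperature and the residual concentration of 30 mg/L in the caption. In the figure, set it beside other sorbents' uptakes measured under similar conditions.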